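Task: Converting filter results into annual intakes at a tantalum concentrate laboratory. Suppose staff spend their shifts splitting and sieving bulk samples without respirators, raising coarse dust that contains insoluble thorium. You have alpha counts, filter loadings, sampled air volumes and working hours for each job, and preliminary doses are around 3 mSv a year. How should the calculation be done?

Correct each filter first. With loading L in mg/cm², percentage loss is 30.3L − 4.90L² + 0.283L³. Divide activity by (1 − loss/100) and by air volume. Multiply the job's arithmetic mean concentration by annual hours and by 1.2 m³/h for light work or 1.7 for heavy work. Geometric means understate cumulative intake. Sample the most exposed staff repeatedly.

The result may still be low. Bioassay of mineral sands workers can imply several times their air-based intake, for uncertain reasons, and your concentrate needs its own check.

If predicted urinary thorium is detectable, analyse two or three 24-hour urines by ICP-MS from about five highly exposed staff and unexposed controls. Divide background-corrected excretion by the ICRP prediction for 1 Bq/day over the exposure period to obtain Bq/day. Start with Type S absorption, 10 µm dust and nose breathing, then vary them, because the gap depends on these assumptions. Neither estimate is automatically correct.

Recheck occasionally if they agree. If urine is lower, examine solubility before reducing doses. If it is consistently higher, tighten dust controls and investigate samplers and particle size.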